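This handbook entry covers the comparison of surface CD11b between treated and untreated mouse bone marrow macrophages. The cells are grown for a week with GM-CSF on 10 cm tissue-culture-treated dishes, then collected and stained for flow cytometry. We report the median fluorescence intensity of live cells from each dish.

Intensity values come from whatever antibody binding sites survive harvesting, and warm Accutase can lower CD11b staining, probably by proteolysis.

1. Rinse with calcium- and magnesium-free PBS, because these ions support adhesion.
2. Apply 4 mL of Accutase for ten minutes at room temperature. Never warm or prolong this step, since that risks signal.
3. Collect loosened cells in cold medium with 10% serum to slow digestion.
4. Gently scrape the rest into cold PBS and pool, because many stay attached.
5. Check intensity against a parallel EDTA-harvested dish, since supporting evidence is limited.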